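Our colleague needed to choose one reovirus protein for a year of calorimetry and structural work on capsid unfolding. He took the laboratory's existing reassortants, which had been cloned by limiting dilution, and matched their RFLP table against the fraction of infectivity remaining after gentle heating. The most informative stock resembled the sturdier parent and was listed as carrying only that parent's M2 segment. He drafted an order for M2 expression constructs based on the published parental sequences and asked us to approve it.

We recommend holding the order, because the choice of protein rests on one stock whose contents are uncertain. More than one particle may have founded it, and restriction patterns can conceal a sizeable share of a second reassortant. It may also encode amino acid changes that his constructs would lack.

Two pieces of work matter most. First, he should sequence all ten segments from the heated passage and from the laboratory's actual parents. He should open the traces at positions that distinguish the parents, since two alleles recurring along a segment reveal a mixture that the consensus may omit. A pure M2 does not clear the other nine. Second, he should carry out another plaque purification, then genotype and heat several subclones. If they behave differently, the original was probably mixed.

To interpret clean traces, he needs a detection threshold for each segment, obtained by genotyping the parents mixed in known ratios. He should compare it with the hidden share needed to produce his result, f = (observed − low)/(high − low). Here low and high are the parental surviving fractions, and observed is the lower confidence bound for the stock, all unlogged. Only an f clearly above the threshold rules out that explanation. Resemblance on a log plot is weak reassurance, because a sturdy fifth of the population brings the stock within about 0.7 log10 of the sturdy parent. With regrowth or a saturating readout, far rarer particles could dominate.

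He should also tabulate departures from the parental sequences and test reassortants from independent crosses, including the reciprocal combination. Sister subclones carry the same founder mutations, and even unrelated isolates can share a variant from a parental tube.

These are reasoned precautions, and there is little evidence on how often mixtures actually mislead such mapping. We will approve constructs based on his own sequences once stability follows M2 through verified clones. Meanwhile, his proposal should name M2 as a candidate and state that mixture and other mutations remain possible.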